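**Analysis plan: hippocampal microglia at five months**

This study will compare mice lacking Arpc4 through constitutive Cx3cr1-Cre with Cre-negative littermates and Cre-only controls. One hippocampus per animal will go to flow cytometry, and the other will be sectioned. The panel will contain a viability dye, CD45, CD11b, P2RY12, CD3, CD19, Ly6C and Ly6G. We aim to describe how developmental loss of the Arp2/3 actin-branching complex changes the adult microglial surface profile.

**Cell selection.** The parent gate will contain viable CD45-positive singlets after removal of CD3, CD19, Ly6C and Ly6G positives. It will impose no CD11b minimum. Adults of this line have reactive, CD45-low microglia divided between CD11b-high and distinctly CD11b-low populations, so standard gating discards one population. P2RY12 also drops and will serve only as an outcome.

**Flow outcomes.** Genotypes will be stained side by side and compared across the complete CD11b distribution. We will initially try a control omitting only CD11b antibody to estimate background. Given a mutant-specific low population, each animal will contribute a percentage and marker intensities for both populations. Otherwise, the standard gate will be retained provided it encloses the mutant cells. Increased CD45 will prompt widening and verification of cell identity.

**Tissue confirmation.** The microglial stain IBA1 will first be compared with nuclear PU.1 in every genotype. If it proves unreliable, we will try PU.1-positive cells inside the hippocampal tissue instead. We will then score CD11b within the identified cells. Tissue and flow percentages need not agree and will be reported separately.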